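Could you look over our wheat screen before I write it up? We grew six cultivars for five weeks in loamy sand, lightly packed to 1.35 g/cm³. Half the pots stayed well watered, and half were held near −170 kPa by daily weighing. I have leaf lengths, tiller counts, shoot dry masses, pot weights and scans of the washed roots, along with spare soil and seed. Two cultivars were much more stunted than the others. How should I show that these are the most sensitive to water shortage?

First find out how hard your dry pots became. Even lightly packed loamy sand can go from about 0.3 to 1 MPa penetrometer resistance on drying to −200 kPa. With ample water, 0.75 MPa is enough to shorten wheat leaves by roughly a tenth to a fifth and cut tillering by a quarter to a half. Your ranking could therefore mainly reflect root impedance. Steps 1 and 4 matter most.

1. Repack spare soil to the same density and probe it at several water contents with a 2 mm, 30° cone penetrometer. Measure matric potential too, then convert your daily weights into histories of both stresses. Larger plants will have dried their pots sooner.

2. Compare root diameters at equal nitrate supply, since nitrate also raises mean diameter. Thickening of around 10–20% in dry pots points to impedance, because water stress alone tends to thin roots or leave them unchanged.

3. Fit T = a + bS + cR, where T is final daily transpiration, S is shoot dry mass and R is root length density. Then add watering treatment. If size explains most of the variance and treatment adds little, water supply was probably secondary. This is only supporting evidence, since size responds to treatment.

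4. Grow all six cultivars in sand columns standing in nutrient solution, with the water table 30 cm below the surface. Load them with about 17 kg on a 14 cm disc, using foam dummies for controls, to give roughly 0.75 versus 0.2 MPa. Compare stressed-to-control ratios and rankings with your pots, since absolute biomass can differ greatly. Matching responses support impedance.

The evidence for this approach is indirect and limited to young wheat, with cultivar agreement applying to leaf length rather than tillering or yield. Until you have checked, call your two cultivars sensitive to moderate soil drying, quite possibly through hardening, and state that sensitivity to water shortage has not been shown.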